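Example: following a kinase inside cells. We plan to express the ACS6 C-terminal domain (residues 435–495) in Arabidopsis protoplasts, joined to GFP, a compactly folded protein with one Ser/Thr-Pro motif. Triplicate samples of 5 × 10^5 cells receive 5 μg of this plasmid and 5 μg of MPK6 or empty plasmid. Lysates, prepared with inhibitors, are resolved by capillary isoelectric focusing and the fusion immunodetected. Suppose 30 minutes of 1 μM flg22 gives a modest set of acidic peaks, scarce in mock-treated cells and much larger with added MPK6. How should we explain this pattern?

Each added phosphate lowers a protein's isoelectric point, and the ACS6 tail contains three established MPK6 target serines. Since flg22 activates MPK6 within minutes, several acidic species are expected.

GFP could itself be a substrate, but its single Ser/Thr-Pro motif lies within a compact fold and should compete poorly with an exposed natural target. One site would also struggle to explain a series of peaks. Handling could add acidic forms through deamidation, or carbamylation if urea is used, but buffers, inhibitors and focusing are common to all samples and would not follow both flg22 and MPK6. Similarly, protoplasting and transfection can activate MAP kinases, but the scarcity of peaks in mock-treated cells shows that this background is small.

Phosphorylation also stabilises ACS6, so accumulation could enlarge the peaks. This affects their quantitative interpretation, and each should be expressed as a fraction of total fusion signal.

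The likeliest explanation is multisite phosphorylation of the ACS6 tail, with endogenous MPK6 and probably MPK3 giving the modest response, and added MPK6 amplifying it. Phosphatase treatment should collapse the peaks, while alanine substitutions at serines 480, 483 and 488 should largely prevent them. GFP alone should show no comparable shift.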